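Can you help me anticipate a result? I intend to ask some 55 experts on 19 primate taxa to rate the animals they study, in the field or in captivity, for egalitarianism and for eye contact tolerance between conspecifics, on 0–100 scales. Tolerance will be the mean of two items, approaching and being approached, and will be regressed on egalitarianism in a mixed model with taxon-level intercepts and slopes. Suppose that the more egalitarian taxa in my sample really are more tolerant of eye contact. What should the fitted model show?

The model should show a positive fixed slope for egalitarianism, with higher ratings predicting greater eye contact tolerance. Despotic taxa should sit towards the lower left of the plot and egalitarian taxa towards the upper right. The size and significance of the slope will depend on how strong the relationship is and how closely your experts agree.

You might wonder whether the taxon intercepts will swallow the effect, since it lies between taxa. Random intercepts are shrunk towards a common mean, so differences between taxa still inform the fixed slope. That slope blends the between-taxon relationship with the relationship among raters of the same taxon. With only about three experts per taxon, and taxa that differ widely in social style, the between-taxon comparison should carry substantial weight. Disagreement among raters may flatten the estimate, but gives no reason to expect a reversal. Averaging the two tolerance items will also remove some noise.

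The taxon-specific slopes will be estimated poorly from so few ratings. Expect them to lie close to the overall slope, possibly with a variance near zero or a singular-fit warning, in which case an intercepts-only model is a reasonable simplification.

Report the fixed slope as points of tolerance per point of egalitarianism, with its confidence interval, and plot the 19 taxon means beside it. They should show the same upward trend.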